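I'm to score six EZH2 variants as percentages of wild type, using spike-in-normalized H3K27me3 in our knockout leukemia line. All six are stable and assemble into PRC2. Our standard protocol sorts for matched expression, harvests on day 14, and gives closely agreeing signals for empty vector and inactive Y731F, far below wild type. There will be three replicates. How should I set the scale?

Uneven expression is the obvious worry, but the sort deals with that.

Ordinarily I'd call empty vector zero, although those cells lack a whole protein that every test sample contains. A blank that gains activity of its own makes everything measured against it look smaller. That can happen with EZH2: knockout raises its paralog EZH1, and rescue lowers it again, whether or not the added enzyme works. The extra EZH1 probably sustains some methylation, so weak variants get marked down.

For that to distort my scores, though, empty vector would have to read higher than a catalytically dead rescue. Y731F is just such a rescue, and in this line, under this protocol, the two agree. Either gives me the same zero.

I'll use empty vector as usual, and calculate 100 × (variant − empty)/(wild type − empty) within each replicate.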